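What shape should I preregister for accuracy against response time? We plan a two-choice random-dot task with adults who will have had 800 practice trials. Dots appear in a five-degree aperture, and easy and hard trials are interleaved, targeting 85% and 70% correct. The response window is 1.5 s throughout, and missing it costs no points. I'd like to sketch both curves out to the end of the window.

After that much practice, your participants will have a feel for how long they've got. That matters because a boundary which people can predict becomes part of their strategy. As the opportunity to answer slips away, they appear to need less and less to persuade them.

The textbook sketch ignores this. It takes a diffusion model with fixed bounds and variable drift and chops it off at 1.5 s, leaving curves that flatten above chance. But your last responses will probably rest on almost no net evidence, whichever stimulus was shown, so that sketch could end about 20 percentage points too high.

I would draw an early peak, then a gradual decline to approximately 50% at 1.5 s for both conditions. Make the easy curve fall further so that they meet. Predict very few omissions, typically under 1%, despite the lack of a penalty.

Some labs see this and others don't, so preregister a check too. Count omissions per person and condition. Fit single-trial accuracy with a two-segment logistic curve, constraining the early slope to be nonnegative, and report the group confidence interval at the deadline. Don't substitute the slowest bin, which includes earlier, better responses. Run the same regression on simulated fixed-bound data to see whether it reaches chance spuriously. State in advance that you won't assume this endpoint if people often miss the window or nearly always finish far inside it.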